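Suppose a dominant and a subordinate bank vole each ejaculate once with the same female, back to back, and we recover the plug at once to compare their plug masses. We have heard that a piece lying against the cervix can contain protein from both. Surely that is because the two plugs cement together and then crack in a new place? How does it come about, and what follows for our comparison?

First-male material remains through the second ejaculation, leaving about one plug in four mixed, whether whole or broken. The others are entirely the second male's. Split mixtures have both males' protein cervically and only the second's behind, so position overcredits the first male. Cementing and cracking is the likeliest account, but surface coating or seepage could give the same pattern with little error in mass.

We therefore want a marker of origin. Feed one male a diet with half its lysine carbon-13 labelled for at least 40 days, give his rival matched unlabelled food, and verify full labelling in single matings. Digest both ends of each piece with trypsin and measure a single-lysine peptide's heavy and light signals, H and L, by mass spectrometry. If he supplies fraction p, then H / (H + L) = 0.5p, so p = H / [0.5(H + L)].

Since p describes only sampled protein, it cannot apportion a plug's weight. We will exclude mixed plugs from individual masses and compare ranks by seminal vesicle mass, after validating it against single-mating plugs.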